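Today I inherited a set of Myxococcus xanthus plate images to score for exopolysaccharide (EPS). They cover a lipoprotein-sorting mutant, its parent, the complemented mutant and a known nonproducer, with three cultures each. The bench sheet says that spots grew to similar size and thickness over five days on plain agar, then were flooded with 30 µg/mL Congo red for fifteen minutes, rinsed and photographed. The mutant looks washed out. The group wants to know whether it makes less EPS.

The dye went on after the spots had finished growing. That matters with a sorting mutant, because a weakened envelope can make cells vulnerable to Congo red in their growth medium. They then form thin spots that look short of EPS, and complementation rescues the appearance simply by restoring resistance. These spots met the dye for only fifteen minutes at the end, when they were already similar in size and thickness. It could not have limited the material they built up. I have no reason to add survival counts or permeability tests, and I can score the images normally.

First, I will match each image to its strain and culture, and confirm that lighting and exposure were consistent. I will note any spot torn or lifted during rinsing and leave it out of the scoring.

Second, I will look at the reference strains. The parent should be clearly red and the nonproducer faint. Those two define the range against which I judge everything else.

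Third, I will hide the labels and grade every spot as strong, intermediate or weak. I will record texture in a separate column so that a smooth surface does not sway my judgment of color.

Fourth, I will restore the labels and see whether the three cultures of each strain agree. Then I will compare the mutant with its parent and check whether the complemented strain returns to the parental grade.

Finally, I will assemble representative images and a table of all the grades. If the mutant is consistently weaker and complementation restores its color, I will report reduced EPS by Congo red staining, attributable to the mutation. If the cultures disagree, I will say that the phenotype is variable. I will not attach a percentage to the reduction, because this stain is qualitative and can miss small differences.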